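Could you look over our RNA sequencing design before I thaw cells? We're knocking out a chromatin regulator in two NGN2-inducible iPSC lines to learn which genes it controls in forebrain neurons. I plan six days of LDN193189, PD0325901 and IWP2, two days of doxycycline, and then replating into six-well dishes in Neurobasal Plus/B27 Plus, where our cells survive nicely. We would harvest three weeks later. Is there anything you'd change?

Change the medium for the first week in those dishes. Freshly induced neurons remain open to regional signals, and immediate Plus raises posterior genes such as HOXA1 while reducing TBR1, even with your patterning. Treating knockout and control alike won't solve this, since you could be measuring the knockout's effect in the wrong kind of neuron.

Keep your six days of patterning ahead of doxycycline. Then replate into standard Neurobasal with B27 minus vitamin A, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Refresh 70% two days later. On day five, give 1 µg/mL mitomycin C for an hour, then replace everything with retinoid-free medium containing 100 nM RO4929097. Bring in Plus on day seven, when it has little effect on expression.

Before paying for libraries, test spare wells at two weeks for widespread FOXG1 and TBR1 and low HOXA1 and PRPH. The evidence for this timing is narrow, so compare immediate, delayed and no Plus in both your lines. If the markers hold, "telencephalic" is a safer label than "cortical."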